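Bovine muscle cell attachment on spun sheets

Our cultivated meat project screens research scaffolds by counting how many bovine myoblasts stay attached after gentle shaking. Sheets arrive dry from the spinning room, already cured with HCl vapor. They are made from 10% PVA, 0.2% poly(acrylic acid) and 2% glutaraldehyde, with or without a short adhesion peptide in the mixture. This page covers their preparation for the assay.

The peptide is merely mixed in, so an initial water or medium wash drains away its benefit.

1. Place dry sheets directly in 1 M NaOH (corrosive) for 12 hours at room temperature, because base retains the peptide when it comes first.
2. Exchange medium until its pH matches fresh medium, because leftover alkali harms cells.
3. Process blanks identically, because base can influence attachment.
4. Check each new peptide's retention using a fluorescent version, because evidence is limited and some peptides degrade in alkali.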